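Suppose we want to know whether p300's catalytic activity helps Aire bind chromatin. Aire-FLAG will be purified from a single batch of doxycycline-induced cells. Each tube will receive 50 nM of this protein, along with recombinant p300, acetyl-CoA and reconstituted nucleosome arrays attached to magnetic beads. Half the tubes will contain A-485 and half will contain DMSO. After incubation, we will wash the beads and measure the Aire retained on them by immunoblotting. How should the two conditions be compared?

Compare the bound Aire directly, using the same recipe for both conditions.

Extra preparation is needed when living cells make the protein while exposed to the drug. In 4D6 thymic epithelial cells, a day of A-485 or the degrader dCBP-1 slightly elevates doxycycline-inducible Gal4DBD-CTT, which carries the CBP/p300-binding tail of Aire. Because spike-ins do not account for protein abundance, a ChIP comparison in such cells calls for blotting both arms first and adjusting doxycycline in the drug arm if they differ.

Here, every tube receives 50 nM Aire from one purified stock. Synthesis is over before the protein meets the inhibitor, and the reaction cannot make more. Whatever causes the increase in cells, there is no expression to adjust in these tubes. The ordinary binding procedure applies.

1. Prepare one mixture of bead-bound arrays and p300 in binding buffer, and divide it into at least three tubes per condition.
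2. Add A-485 or an equal volume of DMSO, and preincubate so that the inhibitor reaches p300 before acetylation begins.
3. Add acetyl-CoA and 50 nM Aire, and incubate all tubes for the same time at the same temperature. Include beads without chromatin under each condition to measure background.
4. Collect the beads, wash them identically, and elute in SDS sample buffer.
5. Immunoblot the eluates for FLAG alongside a dilution series of the input. Probe for histone H3 to assess chromatin recovery, and for H3K27 acetylation to confirm inhibition.
6. Subtract the background from each FLAG signal and divide by the corresponding H3 signal. Divide the A-485 mean by the DMSO mean, and repeat in independent experiments.

With inhibition confirmed, a ratio reproducibly below one means that p300 activity promotes Aire binding in this system, while a ratio near one indicates no detectable contribution at this concentration. Use equal Aire inputs as planned and report that ratio.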